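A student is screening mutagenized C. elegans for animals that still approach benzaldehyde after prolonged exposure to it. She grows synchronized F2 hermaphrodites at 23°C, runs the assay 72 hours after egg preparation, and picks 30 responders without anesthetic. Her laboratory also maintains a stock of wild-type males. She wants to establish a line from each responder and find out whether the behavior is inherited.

**1. When do hermaphrodites selected in a screen need help producing offspring?**

They need it when selection comes around Day 4 of adulthood, by which time their self-sperm are largely exhausted. Recovery then depends on young males. Limited evidence suggests that yields improve further with 25 µM FUdR from 48 to 72 hours after egg preparation at 23°C, followed by drug-free plates.

**2. Are this student's responders in that condition?**

No, they are not. At this temperature, 72 hours corresponds to Day 1 of adulthood, so they still carry their own sperm. There is no age-related loss of fertility to overcome. FUdR would compromise the eggs she wants now, and crossing to wild-type males would mask recessive mutations in the cross progeny.

**3. How should she establish and check the lines?**

She should place each responder on its own seeded, drug-free plate and let it self-fertilize. She can then assay synchronized descendants at the same age beside the parental strain. Lines that repeat the behavior should be frozen and backcrossed in the ordinary way.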